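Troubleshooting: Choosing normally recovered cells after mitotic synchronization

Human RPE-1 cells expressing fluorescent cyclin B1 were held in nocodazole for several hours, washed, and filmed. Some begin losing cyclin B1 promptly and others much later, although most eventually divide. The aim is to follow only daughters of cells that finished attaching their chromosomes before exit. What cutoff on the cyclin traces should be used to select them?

Cause: No cutoff can make that selection, because cyclin loss reports only APC/C activity. In budding yeast released from long nocodazole arrests, half or more of exiting cells can start degradation with Mad2 still on kinetochores. Modelling suggests that inhibition weakens as unattached kinetochores dwindle, allowing slippage before the last one attaches. Neither a late exit nor a completed division rules this out. That proportion is not established for mammalian cells, so measure it in your line.

Remedy: Film tagged Mad2 alongside cyclin B1, with stacks covering all the chromosomes. Smooth the background-subtracted cyclin trace and find where sustained degradation starts, listing arrested cells and partial degraders separately. Deconvolve and maximum-project the Mad2 images, apply a Laplacian-of-Gaussian filter, and record each cell's maximum. The yeast threshold is 1.1 times the highest G1 value. Validate yours against untreated metaphase cells and try nearby values.

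Keep cells that are below threshold at degradation onset, remembering that Mad2 is a proxy for attachment. For existing movies, report "APC/C activation, attachment unknown."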